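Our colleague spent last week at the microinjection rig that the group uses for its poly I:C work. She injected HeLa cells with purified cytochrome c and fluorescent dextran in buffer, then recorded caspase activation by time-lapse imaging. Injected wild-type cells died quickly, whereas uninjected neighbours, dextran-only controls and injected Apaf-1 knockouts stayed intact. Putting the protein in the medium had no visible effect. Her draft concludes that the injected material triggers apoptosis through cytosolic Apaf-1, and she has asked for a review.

The conclusion is supported, and she should proceed with it.

I considered whether an endosomal pathway might be contributing unseen, since that is a real concern when this rig delivers long dsRNA. Such RNA activates PKR, which blocks protein synthesis and lets cFLIP fall. Signalling through TRIF can then activate caspase 8 and kill. In that setting, neither unaffected neighbours nor a harmless dose in the medium would exclude endosomal sensing, and the two pathways would have to be tested jointly.

Her needle contained purified cytochrome c. This protein is not a ligand for TLR3 or PKR, so the trigger for that cooperation is missing. It binds Apaf-1 in the cytosol, promoting apoptosome assembly and caspase 9 activation. Her knockout tests that route directly, and the dextran-only injections account for needle damage.

She should finish in the normal way by plotting survival against time since injection for each group, showing variation between independent sessions, and documenting the loss of Apaf-1. I would not request TRIF knockouts or chloroquine treatment.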